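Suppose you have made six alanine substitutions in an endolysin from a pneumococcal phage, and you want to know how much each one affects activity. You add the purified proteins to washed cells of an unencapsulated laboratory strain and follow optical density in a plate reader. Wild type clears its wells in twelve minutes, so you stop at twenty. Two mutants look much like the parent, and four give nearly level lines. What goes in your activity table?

The usual answer is each early slope as a percentage of wild type, but that can score working enzymes as dead. Lysis is often sigmoidal. An impaired mutant may lag for over an hour, then lyse rapidly and kill about as well as its parent. Wall damage may have to accumulate first, although that is unproven.

So record for at least three hours, at equal enzyme concentrations, beside enzyme-free cells. That duration rests on limited evidence, so keep going if your curves have not leveled off.

Correct for the control's decline and fit each finished curve to OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 and A2 are the upper and lower plateaus, t0 is the midpoint, and τ sets the width. Your table gets two columns: the lag, t0 − 2τ, and the maximal rate, (A1 − A2)/(4τ).

Also count survivors against time-matched controls at one and three hours, to tell delayed killing from lost activity. For now, those four mutants have shown only no lysis within twenty minutes at this dose.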